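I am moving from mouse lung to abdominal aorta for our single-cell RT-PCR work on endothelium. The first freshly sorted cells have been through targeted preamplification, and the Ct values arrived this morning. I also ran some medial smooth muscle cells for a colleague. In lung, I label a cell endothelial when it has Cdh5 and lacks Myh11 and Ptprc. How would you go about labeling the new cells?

Borrow your colleague's muscle data before reusing that rule. Strict exclusion suits lung, but aortic endothelial cells may all contain traces of Myh11, and you could reject the whole batch.

Among confirmed single cells expressing Gapdh and Hprt, overlay the Myh11 Ct histograms for your candidates and the muscle. If your candidates amplify much later, with an obvious gap, put the boundary midway between the medians. Call a cell provisionally endothelial when it has Cdh5 and its Myh11 is either missing or later than that boundary. Reject cells with muscle-like levels, set borderline ones aside and continue excluding on Ptprc.

Then test those labels with genes you did not use to assign them. Expect Adgrf5 and Adgrl4 in most endothelial cells, and minimal Lgr6 and Mrgprf, which mark smooth muscle. Cells rich in all four may be doublets.

Finally, see how many labels change when the boundary moves two cycles each way. There is no standard value, and the aortic pattern has little replication behind it, so your histograms must justify the change.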